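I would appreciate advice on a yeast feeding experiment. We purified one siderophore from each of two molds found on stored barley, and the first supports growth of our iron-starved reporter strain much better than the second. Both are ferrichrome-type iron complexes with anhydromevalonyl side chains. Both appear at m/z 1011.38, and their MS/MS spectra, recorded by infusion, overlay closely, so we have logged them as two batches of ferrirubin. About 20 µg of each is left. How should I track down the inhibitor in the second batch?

Before you look for an inhibitor, establish that these are the same compound. Ferrirubin has trans side chains and ferrirhodin has cis ones. Their masses are identical and their iron complexes fragment similarly, so your overlay would look good even if you had one of each. Without the iron, their spectra diverge.

1. Take a small aqueous portion of each batch, since the following conditions were developed for larger amounts. Add excess 8-hydroxyquinoline and hold at 60 °C for half an hour. Extract with chloroform five times, save the upper aqueous layer, and desalt on C18.

2. Spray each in positive mode. The signal should have moved down 52.91 Da to m/z 958.47. Choose this [M+H]⁺ ion, leaving aside sodium adducts and residual complex.

3. Collect ion trap spectra at roughly 35% normalized collision energy, and repeat at higher and lower values to make sure any difference persists.

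4. Call a batch trans if it readily ejects an internal hydroxyornithine, 130.074 Da, to leave 828.399 with its three acyl groups intact. Many other fragments should accompany it, including 716.35 and the smaller 759.39 and 629.31.

5. Call it cis if the main peaks form a simple ladder at 846.42, 734.37 and 622.32, spaced by the 112.052 Da acyl loss.

6. Do not decide from the mere presence of 828. Cis gives a minor ion at 828.410 through loss of acyl and water, 130.063 Da. Measure the loss at about 100,000 resolving power, or at unit resolution rely on the peak's strength and its companions.

Record the outcomes as geometry assigned by MS/MS. Only a few compounds underpin this test, so check any ambiguous pattern against authentic isomers.

If the batches differ, your yeast may simply use one isomer better, which you can test with standards at matched concentrations. If they agree, recheck their concentrations and then mix them to see whether the second suppresses growth on the first.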